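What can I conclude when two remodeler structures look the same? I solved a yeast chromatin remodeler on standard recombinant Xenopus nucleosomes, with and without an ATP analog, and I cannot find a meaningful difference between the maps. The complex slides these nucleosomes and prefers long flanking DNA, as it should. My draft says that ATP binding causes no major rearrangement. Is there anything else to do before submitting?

Matching maps can arise when the substrate keeps an enzyme in one conformation regardless of nucleotide. People use frog histones by default, but yeast histones have diverged from them. For yeast INO80, the frog version probably favors a ground state: sliding is tens of times slower, and the structural response to the analog is hidden. Flank sensing still works, so your control would miss this.

The main remedy is to give the enzyme histones from its own species.

1. Make matched nucleosomes without changing the DNA. INO80 needs yeast H2A, H2B and H3, and tolerates Xenopus H4. For another remodeler, validate any such shortcut against a small all-yeast batch.

2. Compare sliding before you return to the microscope. Use single-turnover reactions with saturating enzyme, for example 40 nM with 10 nM nucleosomes.

3. Get time points on the rising part of both curves. If the first sample is already near completion, go down to 10°C or cut ATP to roughly 80 µM for both substrates.

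4. Fit y = p + (y0 − p)exp(−kt) to the remodeled fraction, taking y0 as the value at time zero and p as the plateau, and compare the rate constants k.

5. If they diverge, exchange the histones separately and ask whether the individual fold changes multiply to the whole. More than one histone may be responsible.

6. Repeat both structures on the matched substrate. Classify the combined particles, then count how many in each class came from each condition. Examine bound nucleotide, closure of the ATPase lobes, unwrapped DNA and accessory module density. Do not discard otherwise good particles because a module is invisible, since they could be the activated ones.

This advice rests on one remodeler and an artificial positioning sequence, and reading faint density as useful motion is an inference. Your enzyme might really stay unchanged. Until you have checked, write only that you detected no rearrangement on Xenopus nucleosomes.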